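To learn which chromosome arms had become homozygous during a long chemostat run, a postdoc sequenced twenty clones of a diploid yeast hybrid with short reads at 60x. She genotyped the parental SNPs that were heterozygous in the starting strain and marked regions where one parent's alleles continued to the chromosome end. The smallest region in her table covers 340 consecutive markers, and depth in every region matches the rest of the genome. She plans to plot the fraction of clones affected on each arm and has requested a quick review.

The question to ask of any such table is whether genotyping error could have produced its entries. That becomes a real possibility when a tract rests on fewer than about ten SNPs, and particularly on two or three. Sites that close together can share reads, so a single local alignment problem may make them all appear homozygous even at high coverage. Calls of that size should be withheld until spores or Sanger sequencing support them.

Nothing in her table is near that range. Her smallest region has 340 consecutive markers, covered by a great many separate read pairs, and a local error would not turn them all toward the same parent. She has also dealt with the other ordinary explanation, since a deletion or a missing chromosome copy would reduce depth to about half.

The regions can be accepted as copy-neutral loss of heterozygosity, and dissecting tetrads is unnecessary for this purpose. For each arm she should divide the number of affected clones by twenty, note which parent was retained, and draw the plot she intended.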